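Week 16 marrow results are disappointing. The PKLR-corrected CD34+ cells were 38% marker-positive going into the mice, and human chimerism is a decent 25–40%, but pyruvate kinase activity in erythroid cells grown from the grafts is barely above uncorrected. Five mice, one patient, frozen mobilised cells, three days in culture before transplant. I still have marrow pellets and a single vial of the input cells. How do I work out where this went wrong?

The likeliest explanation is that corrected cells were lost while uncorrected stem cells engrafted. Homology-directed repair favours cycling progenitors over long-term stem cells, so 38% going in can become a few percent by week 16 despite good chimerism. It's also possible that the marked cells never could make enough enzyme. PKLR is largely silent in CD34+ cells, so your marker probably has its own promoter and shows only that the donor is present.

Start with the marrow pellets and keep the vial frozen. Run ddPCR for a targeted junction, with one primer outside the homology arm, against a human-specific reference in each mouse. Remember that 38% of cells means only about 19% of alleles if most carry one copy. Then read the result this way:

- If targeted alleles are scarce, thaw the vial and run the same assay. Good targeting in the input confirms loss in vivo. Next time, shorten culture to about 48 hours in total, lower the donor dose, and consider transient p53 inhibition with GSE56 mRNA and i53 to favour repair.
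- If the input is also poorly targeted, the marker overstated correction, probably through episomal donor expression so soon after delivery. Reoptimise using junction ddPCR and marker levels after a week or more.
- If targeting persists in the grafts, suspect poor expression. Sequence the insert and measure the corrected transcript in erythroid cells. If it is low, a downstream marker promoter may be suppressing the native one, even across a polyadenylation signal. This varies by locus, so compare a donor without that cassette, and revise the splicing or polyadenylation elements if expression stays low.
- If the transcript is also good, suspect the assay. PKM2 in immature erythroblasts and residual myeloid cells can mask rescue, so compare stage-matched, late CD235a-positive cells and blot with a PKR-specific antibody.

Make the vial count by taking a little for DNA and putting the rest into erythroid differentiation, alongside uncorrected and healthy donor cells. Sort marker-positive and negative fractions after expansion, then measure targeting, transcript, PKR protein and activity. Rescue in the positive fraction shows that the construct works. Mixing 5, 10 and 40% healthy cells into uncorrected ones will show how much correction your assay can detect.

Pilot any changes in healthy mobilised cells, but confirm protein rescue in PKR-deficient cells. If long-term correction stays low, enrich marker-positive cells before transplant, provided that fraction shows rescue, or fall back on lentiviral PKLR addition. A promoterless 2A marker won't serve for that enrichment, as it only comes on with erythroid differentiation.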